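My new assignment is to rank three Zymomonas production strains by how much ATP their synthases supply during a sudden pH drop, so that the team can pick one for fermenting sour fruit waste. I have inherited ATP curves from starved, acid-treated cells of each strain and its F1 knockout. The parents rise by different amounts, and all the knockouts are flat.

The natural first move is to rank parent-minus-knockout differences. But starved F1 knockouts can lose substrate-level ATP production too, while metabolically healthy FO knockouts can still respond to acid, so I might be ranking something besides synthase output.

I need both deletions in each background, with every starved batch split among acid, mock and 5 mM glucose. Only mutants matching their parent on glucose qualify for subtraction, using mock-corrected ATP gains per biomass. Those differences give a provisional ranking, with residual rises labeled unexplained. A strain without a qualifying mutant stays unranked.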